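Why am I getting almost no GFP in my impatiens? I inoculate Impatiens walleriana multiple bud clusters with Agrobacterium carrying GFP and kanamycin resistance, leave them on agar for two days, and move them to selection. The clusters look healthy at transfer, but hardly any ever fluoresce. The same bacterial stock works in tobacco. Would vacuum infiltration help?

Best answer: First extend co-culture to six days. These clusters give little or nothing after the customary two or three, whereas six or seven should give GFP in roughly a third of explants. Nobody has established why.

Longer contact on agar invites overgrowth, so change the support too. Nearly dry filter paper can restrain the bacteria for up to ten days.

Immerse 5 mm clusters for 30 minutes in bacteria at OD600 0.5, suspended in half-strength MS with 30 g/L sucrose and 200 µM acetosyringone, pH 5.4. Pipette off the liquid. Put ten clusters in a 100 mm dish on filter paper with only about 40 µL of that medium and no agar. Keep them dark at 24°C for six days, watching for drying and overgrowth. Then transfer to bud multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin.

The evidence for this timing is limited, so run some three-day plates alongside. Consider vacuum only if the extra days fail.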